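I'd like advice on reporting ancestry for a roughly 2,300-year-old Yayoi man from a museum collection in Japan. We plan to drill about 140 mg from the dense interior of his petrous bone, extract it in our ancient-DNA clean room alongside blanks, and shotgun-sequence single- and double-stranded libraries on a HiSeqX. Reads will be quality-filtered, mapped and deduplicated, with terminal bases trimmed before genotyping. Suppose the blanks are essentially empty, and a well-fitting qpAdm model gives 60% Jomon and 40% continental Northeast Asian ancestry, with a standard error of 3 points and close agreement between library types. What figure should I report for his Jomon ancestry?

Report about 60% Jomon ancestry, with a standard error of 3 percentage points, giving an approximate 95% confidence interval of 54 to 66%. The remaining 40% is modelled as continental Northeast Asian ancestry.

With a museum specimen, it is natural to wonder about DNA from excavators and curators. Empty blanks speak only to contamination in the laboratory, and present-day Japanese handlers, who carry mostly continental ancestry, would pull the Jomon estimate downward. The question is whether they could contribute enough reads to matter.

Taking a handler's Jomon ancestry as roughly 10 to 20%, each 1% of contaminating human reads would lower your estimate by about half a point. It would take around 6 or 7% contamination to move it by even one standard error, and more than twice that to move it beyond the width of your stated margin. That is unlikely in powder from the dense petrous interior, which is shielded from handling and is usually the richest source of a person's own DNA. The agreement between library types adds some reassurance, because they recover short, damaged molecules with different efficiencies, so substantial modern DNA would tend to make up different shares of each. The routine X-chromosome and mitochondrial contamination estimates can accompany the result as usual, but nothing here calls for adjusting the figure or widening its interval.

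Trimming terminal bases reduces errors from deamination, and the good fit indicates that two sources are adequate to describe the data. State the source populations, outgroups, number of SNPs and model p-value, since these define the estimate. A suitable sentence would be: "This individual is well modelled as having 60 ± 3% (one standard error) Jomon ancestry and 40 ± 3% continental Northeast Asian ancestry."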